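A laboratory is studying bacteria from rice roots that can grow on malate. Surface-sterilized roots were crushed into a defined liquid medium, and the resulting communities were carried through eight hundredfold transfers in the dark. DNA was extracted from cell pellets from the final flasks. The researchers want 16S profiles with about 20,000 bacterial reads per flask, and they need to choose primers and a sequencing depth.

Start by establishing which templates enter the PCR. Let B be the number of bacterial 16S copies, H the number of plant organelle copies, and a the overall amplification of organelle copies relative to bacterial ones. Reads sample the products, so the bacterial fraction is approximately f = B/(B + aH). Collecting D bacterial reads therefore takes D/f reads in all.

In an extract of the roots themselves, H can dwarf B, making f tiny unless a is reduced. Chloroplast-discriminating V5–V7 primers and size selection are the first way to reduce it. Their performance is uneven between labs, so anyone using tissue should measure f in a sequenced pilot. If it stays low, host-matched oligos with 3′ C3 spacers in the first PCR can block the organelles responsible.

Here, eight hundredfold transfers have diluted the original plant material by 100⁸, or 10¹⁶, while the bacteria regrew each time. Thus H is effectively zero, and f is about 1 whatever the value of a. Use ordinary 16S primers without blockers, and budget about 20,000 quality-filtered reads per flask. Routine read classification will confirm the fraction.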